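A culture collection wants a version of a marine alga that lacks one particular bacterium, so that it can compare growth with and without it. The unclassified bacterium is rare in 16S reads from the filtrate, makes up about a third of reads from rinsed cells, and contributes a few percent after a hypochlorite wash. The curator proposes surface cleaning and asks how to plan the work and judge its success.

First, record the bacterium as closely associated with its location unresolved, and image it before relying on surface cleaning.

**1. Why does the decline not show that cleaning will work?**

Enrichment in rinsed cells over filtrate supports association. The decline after bleach fits surface attachment, but it also fits an internal bacterium with a numerous extracellular stage, or damage to DNA inside the host. Internal survivors could repopulate a supposedly cleared line and spoil the growth comparison. Report both percentages and all three explanations, and do not read their ratio as the share inside. The evidence for this behavior is narrow and internal damage is unproven, so no correction factor exists.

**2. How should the curator find out where it lives?**

Place its sequence phylogenetically. Membership of an obligately intracellular group, such as the chlamydiae, favors internal replication. Sequence 18S to check whether another eukaryote could be the real host. Then perform fluorescence in situ hybridization (FISH) with a taxon-specific probe and an antisense control. Inspect orthogonal views of confocal stacks to distinguish internal from wall-bound signal, and confirm by transmission electron microscopy if possible. If there is internal signal, surface cleaning alone cannot be assumed to clear it.

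**3. What baseline is needed to judge removal?**

Examine many cells, because a taxon that dominates the reads may be absent from most hosts. Measure its 16S copies by digital PCR and the fraction of positive hosts by FISH flow cytometry. Using copies and host counts for the same amount of sample, calculate:

Bacteria per positive cell = taxon 16S copies ÷ (16S copies per genome × host cells × fraction positive).

This estimate includes attached bacteria. Sample across the growth curve, since relative abundance can shift more than threefold. After treatment, let the line regrow and repeat the digital PCR and FISH before calling it cleared.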